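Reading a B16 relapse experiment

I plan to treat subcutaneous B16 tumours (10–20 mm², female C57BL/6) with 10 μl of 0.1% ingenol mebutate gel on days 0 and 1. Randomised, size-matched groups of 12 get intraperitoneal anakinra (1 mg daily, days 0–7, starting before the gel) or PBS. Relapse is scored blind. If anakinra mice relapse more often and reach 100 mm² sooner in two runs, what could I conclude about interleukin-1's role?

My first question is whether anakinra could produce this result by acting on the tumour alone, since both groups get the gel. It would have to speed B16 growth enough, in eight days of dosing, to turn lasting clearances into relapses. But interleukin-1 generally supports B16 growth through angiogenesis and suppressive myeloid cells, so I'd expect blockade to be neutral or mildly inhibitory. That runs opposite to the supposed result. Anakinra also clears quickly, and a small change in growth rate would mostly alter when relapses appear, with little effect on how many occur. Anakinra and PBS groups without active gel would check this directly, but I don't think it is a likely explanation.

I also wonder whether daily dosing leaves gaps in receptor blockade. It probably does, but that would shrink the difference, so it would mainly complicate a negative result. The timing makes sense, because blockade starts before the gel causes necrosis and interleukin-1 release, and spans the acute inflammation that follows.

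If both runs show more relapse, I'd conclude that interleukin-1 receptor signalling during the first week contributes to lasting tumour control by ingenol mebutate in this model, most plausibly by helping eliminate residual cells. Reaching 100 mm² sooner supports that reading, though it partly reflects the same relapses. I couldn't say whether interleukin-1 alpha or beta is responsible, since anakinra blocks both, or which cells respond. Neutrophils would be my leading candidate, but that would need its own experiment.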